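A rule written for typical cases undercounts whenever real cases can lack the feature it demands.

In prime editing, designers commonly search for DNA-nicking guides only next to Cas9's favourite recognition motif. A weaker motif can sometimes serve, so a search may come back empty although a useful guide exists.

In fisheries, software ends a trip when a vessel reports from inside a port. Transmitters sometimes go quiet there, so real visits disappear and separate trips merge. Both searches mistake a missing signature for absence.

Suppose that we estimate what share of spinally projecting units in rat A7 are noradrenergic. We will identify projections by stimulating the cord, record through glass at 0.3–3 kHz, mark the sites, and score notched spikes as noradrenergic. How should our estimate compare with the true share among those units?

A single yes-or-no trait determines the tally, so each genuine case lacking it lowers the count.

- **Demanded:** The favourite motif and in-port report match the notch.
- **Missed:** Usable guides and silent visits match unnotched noradrenergic cells.
- **Result:** Expect an underestimate, possibly severe, giving other transmitters too much credit.

Putative noradrenergic spikes need not be notched or unusually wide. They stand out better by reaching their trough late relative to their first phase. Calculate D3/D2, the onset-to-trough time over the onset-to-zero-crossing time, and shortlist cells above a provisional 1.7. Since waveform alone overcounts, include only those recorded among tyrosine hydroxylase-positive neurons.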